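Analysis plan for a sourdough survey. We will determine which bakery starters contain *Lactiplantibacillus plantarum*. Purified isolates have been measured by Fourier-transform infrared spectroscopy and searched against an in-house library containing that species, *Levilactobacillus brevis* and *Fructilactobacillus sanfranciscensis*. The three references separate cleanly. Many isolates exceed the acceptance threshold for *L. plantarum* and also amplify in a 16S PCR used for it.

Matching isolates will initially be recorded as "*Lactiplantibacillus* sp." The library omits close relatives such as *L. pentosus* and *L. paraplantarum*, whose similar spectra could pass without a competing entry. Their nearly identical 16S genes mean that PCR agreement cannot exclude them. Clean separation of the distant references does not address either weakness.

We will sequence housekeeping genes, including *recA*, and build a bootstrapped maximum-likelihood tree from the concatenated alignments, alongside type strains and confirmed isolates. Only isolates within the *L. plantarum* cluster will receive that name. Uncertain cases will undergo average nucleotide identity comparison with type strains in both directions, using the 95–96% boundary. A starter will count as positive only if it yields a confirmed isolate.

Evidence on such false matches is sparse and varies among laboratories, so our system may perform better than feared. We will test this by adding confirmed sister spectra and inspecting scores, a dendrogram and discriminant axes beyond the first two. Spectra alone will be accepted once the nearest relatives separate.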